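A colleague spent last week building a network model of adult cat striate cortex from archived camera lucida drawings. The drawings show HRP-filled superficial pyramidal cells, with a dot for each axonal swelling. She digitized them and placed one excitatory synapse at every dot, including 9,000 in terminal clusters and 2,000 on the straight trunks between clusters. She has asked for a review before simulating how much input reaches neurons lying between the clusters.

Keep each trunk dot as a synapse with probability 0.55, and keep all the cluster dots. The model will then have about 1,100 trunk synapses alongside its 9,000 cluster synapses.

A drawing records where an axon bulges, but cannot show what the bulge contains. In clusters it is almost always a synaptic bouton. Along trunks, close to half are vesicle-free swellings occupied by mitochondria. The present model therefore gives neurons between clusters almost twice the trunk contacts they should receive, although its total is less than a tenth too high.

Leave the strength of retained contacts unchanged, as the anatomy gives no grounds for reducing it. Then rerun the simulation with retention probabilities of 0.4 and 0.7, corresponding to about 800 and 1,400 trunk synapses, and see whether the conclusions survive.

These probabilities are only loosely established, and the original tracers may have skipped the smallest swellings. Look up their drawing criteria. If embedded tissue survives, serial electron microscopy of a representative selection of dots would test the values directly.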